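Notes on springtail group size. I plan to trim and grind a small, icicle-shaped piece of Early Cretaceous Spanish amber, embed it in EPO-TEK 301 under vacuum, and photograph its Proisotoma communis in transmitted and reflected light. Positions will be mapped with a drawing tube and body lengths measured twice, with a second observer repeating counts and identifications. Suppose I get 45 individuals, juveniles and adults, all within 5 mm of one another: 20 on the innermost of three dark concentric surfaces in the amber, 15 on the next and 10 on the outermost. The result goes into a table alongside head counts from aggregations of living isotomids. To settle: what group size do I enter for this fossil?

Your map records where bodies ended up in the resin, whereas the counts of living isotomids record animals present together at one moment. The two are comparable only if your springtails were trapped at about the same time.

That makes the dark concentric surfaces important. Icicle-shaped amber builds up as fresh resin runs over earlier coats, and the dark boundaries mark former outer surfaces that were exposed to air before being covered. Each could have acted as a separate sticky trap. A group engulfed at once should lie within one flow or on one surface, but yours lie on three. The intervals might have been hours, days or longer, and even hours would allow springtails to come and go.

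If there had never been a group of 45, repeated trapping from a local population would still give you one species, juveniles and adults, all within 5 mm, because thin coats place separate catches almost on top of one another. Your second observer would confirm the same total. A persistent aggregation could have supplied all three catches, but the amber cannot establish that, and pooling them more than doubles the largest count.

Flowing resin could also have swept carcasses or moulted skins together. Check each surface for bodies aligned with the flow, disarticulation and accumulated debris. Intact, variously oriented animals with signs of struggle would make sweeping unlikely, although even one surface could have collected arrivals for as long as it stayed tacky. Photograph the layering and assign each specimen to its surface before grinding further.

I would not enter 45 as a group size. Record three successive assemblages of 20, 15 and 10 from one piece, with the total in a footnote. If the table allows only one number, use 20, labelled as the largest count on a single surface and a possible aggregation, since it is not an instantaneous census like the living counts.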